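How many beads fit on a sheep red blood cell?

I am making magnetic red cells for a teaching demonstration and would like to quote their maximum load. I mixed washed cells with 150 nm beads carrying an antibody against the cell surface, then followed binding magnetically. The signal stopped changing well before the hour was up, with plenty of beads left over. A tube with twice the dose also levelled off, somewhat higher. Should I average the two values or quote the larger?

Your plateau moved when you changed the dose, which a full surface would not allow. Neither value establishes capacity, which could be around double. The leftovers may mostly be poor binders, although that explanation is unproven and your system needs its own check.

Spin the cells down, discard the liquid, and give them new beads for 30 minutes at 4°C. Keep repeating this, measuring a twice-washed sample each round and subtracting the signal from antigen-negative cells handled alike. Quote the load at which new beads stop making a difference, perhaps after three rounds.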